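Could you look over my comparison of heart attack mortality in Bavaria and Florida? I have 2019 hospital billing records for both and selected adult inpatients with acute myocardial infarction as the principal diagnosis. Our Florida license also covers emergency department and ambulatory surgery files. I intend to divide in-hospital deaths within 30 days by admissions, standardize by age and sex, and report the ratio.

Open the emergency file first. Germany normally bills someone who dies soon after arrival as an inpatient, while Florida may bill an outpatient visit, so your identical definitions penalize Bavaria for recording more completely.

Count Florida's emergency deaths without admission that list infarction first, E. Add them to both inpatient deaths, D, and cases, N, giving (D + E)/(N + E). Do not add patients transferred or released alive. Even a few additions matter, because every one is a death. Keep D/N for Bavaria, standardize, and report this ratio beside your original.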